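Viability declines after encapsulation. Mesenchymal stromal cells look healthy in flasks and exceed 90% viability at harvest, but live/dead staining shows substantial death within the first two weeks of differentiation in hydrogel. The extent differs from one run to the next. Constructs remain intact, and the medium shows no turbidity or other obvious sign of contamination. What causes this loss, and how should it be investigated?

Variable encapsulation injury is the likeliest cause. Stain bisected constructs on days 0, 1, 3, 7 and 14, because timing and location separate the possibilities.

1. Death throughout by day 1 suggests handling or crosslinking damage. Mix gently, standardise time in suspension, and check precursor pH, temperature and any light exposure.

2. Later central death suggests starvation. Use gels under 2 mm thick and feed three times weekly with at least 1 mL per million cells.

3. Gradual, uniform death suggests inadequate attachment or survival signals. Add RGD or collagen, try 10 to 20 million cells/mL, and use fresh supplements. Marrow MSCs expanded serum-free can die in agarose in serum-free chondrogenic medium that sustains pellets. If that fits, test adding 5% defined expansion medium (SPE-IV) throughout. Other gels and media may differ.

Include pellets from the same harvest. If they also die, investigate the medium and cells. If only the gels keep failing despite medium adjustments, change the gel lot or chemistry.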